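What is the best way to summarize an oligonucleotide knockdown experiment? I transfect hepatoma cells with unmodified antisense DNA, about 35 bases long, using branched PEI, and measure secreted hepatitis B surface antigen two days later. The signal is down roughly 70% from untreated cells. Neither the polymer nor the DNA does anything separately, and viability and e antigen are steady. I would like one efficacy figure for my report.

You need another control first. Together, short DNA and branched PEI can cut surface antigen by about half without targeting, even when all your checks look normal. The evidence is limited, so measure this in your cells.

Run non-targeting complexes with identical length, strandedness, backbone, dose and PEI-to-DNA ratio. Report 1 − (targeting signal/control signal). Should that control retain 50% of untreated signal, your 70% becomes 40%. This treats the effects as multiplicative, so give both readings against untreated cells too. Ideally, confirm with another carrier whose control leaves the antigen unchanged.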